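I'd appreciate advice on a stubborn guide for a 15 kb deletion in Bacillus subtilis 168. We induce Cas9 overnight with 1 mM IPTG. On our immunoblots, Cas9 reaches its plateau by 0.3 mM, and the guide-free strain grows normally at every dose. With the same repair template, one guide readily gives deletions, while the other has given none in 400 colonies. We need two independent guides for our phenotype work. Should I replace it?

Yes, replace it. A short pulse at higher inducer is worth trying when Cas9 toxicity has forced you to induce mildly, leaving weak guides short of enzyme. Your cells grow normally and Cas9 has already plateaued below your working dose, so more IPTG would add nothing. The successful guide also shows that the template and repair work.

Choose two or three new spacers within the region, clone them with the existing template, and induce overnight at 1 mM as before. Include the good guide as a control, and confirm deletions by flanking PCR and sequencing.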